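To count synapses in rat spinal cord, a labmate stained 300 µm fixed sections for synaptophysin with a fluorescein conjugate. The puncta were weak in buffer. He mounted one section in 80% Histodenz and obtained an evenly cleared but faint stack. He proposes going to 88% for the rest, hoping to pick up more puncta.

He should lower the Histodenz and replace its contribution to refractive index with other solutes. Histodenz is iohexol, and such iodinated agents dim fluorescein and fellow xanthenes, so adding more would weaken his puncta further. OPTIClear is a suitable formulation: it contains 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v, at pH 7-8. It only partly avoids the loss, and its advantage for synapses is unproven. He should therefore measure surface brightness against buffer on spare sections in each medium, keeping settings fixed, and confirm that deep puncta remain visible.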